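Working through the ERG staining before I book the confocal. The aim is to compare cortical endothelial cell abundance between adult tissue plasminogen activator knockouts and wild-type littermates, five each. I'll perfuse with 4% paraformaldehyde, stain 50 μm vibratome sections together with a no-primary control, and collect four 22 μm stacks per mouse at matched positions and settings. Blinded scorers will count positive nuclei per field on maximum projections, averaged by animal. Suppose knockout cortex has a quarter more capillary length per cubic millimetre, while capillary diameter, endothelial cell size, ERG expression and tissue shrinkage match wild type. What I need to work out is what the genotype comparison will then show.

Let's start with where counting nuclei in a flat image works best, which is in monolayers and thin, nearly planar tissue such as retinal whole mounts. The method relies on nuclei being separate, equally detectable and sampled from equal amounts of tissue. Cortex is a three-dimensional network, so we need to check that it has those properties.

First we flatten 22 μm into one image, which could merge nuclei and undercount the denser genotype. As a rough estimate, 20,000 endothelial nuclei per cubic millimetre gives 440 per square millimetre of projection. At about 40 μm² each, they cover only around 2% of the image. Overlap would have to be common to erase a 25% difference, and here it might trim a percentage point or so. Nuclei cut by the stack boundaries raise both counts by the same proportion, and matched ERG expression and shrinkage keep detection and sampled volume comparable.

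Next we might worry that knockout fields score higher simply because they contain more vessels. Let's follow that through. With diameter unchanged, a quarter more length means a quarter more wall area. With cell size unchanged, covering that wall takes a quarter more cells. Those extra cells really are there, and abundance in the cortex is what we set out to measure. Dividing by vessel length would remove the very difference we want to see.

So we should expect about 25% more ERG-positive nuclei per field in knockouts, for example 50 against 40, or slightly less because larger vessels contribute some nuclei to both groups. That is a real increase in endothelial cells per volume of cortex, with cells per unit capillary length unchanged. We can book the confocal as planned, adding a CD31 channel only if we also want to show that the extra cells reflect more capillary length.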